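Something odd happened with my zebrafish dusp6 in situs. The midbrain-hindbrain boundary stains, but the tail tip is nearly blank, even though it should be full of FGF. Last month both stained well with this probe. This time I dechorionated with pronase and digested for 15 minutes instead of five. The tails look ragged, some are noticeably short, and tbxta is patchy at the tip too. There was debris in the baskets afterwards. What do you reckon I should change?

Go back to five minutes of digestion, assuming that was the proteinase K step. You have most likely digested away the tail tips, which are thin and go well before the head does. Short, ragged tails, debris and patchy tbxta all point to lost tissue, while the boundary staining shows that the probe works.

1. Shorten the proteinase K treatment first. Use last month's concentration and temperature (10 µg/ml at room temperature is usual), then rinse promptly and refix in 4% PFA for 20 minutes. With a new enzyme batch or younger embryos, try two minutes as well.

2. Pronase may have added to the damage, and becomes the main suspect if that was your 15 minute step. Dechorionate with forceps, or use about 1 mg/ml only until the first chorions come off with gentle swirling, then wash at least three times. Keep live, bare embryos submerged in glass or agarose-coated dishes.

3. Weak fixation or rough handling would make either problem worse. Fix overnight at 4°C in fresh 4% PFA and move the baskets slowly, since softened tails catch on the mesh.

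To separate these in one run, split a clutch into forceps and pronase groups and give each either five or 15 minutes of proteinase K, with about ten embryos per group. Look at the tails after dechorionation, after digestion and after the hot washes to see when they break. If you just need the result, repeat last month's protocol with a few tbxta embryos alongside.

If tails still fray, use tubes and skip proteinase K, which the tail usually doesn't need up to about 24 hours. If they are intact and tbxta is normal but dusp6 stays blank, check the staging, as the tailbud domain shrinks towards the end of somitogenesis, and then try fresh probe. Don't score tail expression from the damaged batch.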